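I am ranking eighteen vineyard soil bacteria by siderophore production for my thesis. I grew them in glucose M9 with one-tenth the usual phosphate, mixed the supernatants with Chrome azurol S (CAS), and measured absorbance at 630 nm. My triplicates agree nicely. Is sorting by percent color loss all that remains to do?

That would tell you their order in this one medium. Some good producers barely register on glucose yet respond strongly on succinate, while others do the opposite. Replicates cannot reveal this, because they all share the same diet.

Repeat the experiment with washed cells and no added iron, giving every isolate one flask of 20 mM glucose and another of succinate. A third with 5 mM benzoate is worthwhile if you can manage it. Take samples after 3, 5, and 9 days.

Also try full phosphate, about 70 mM, on a handful of isolates, since cutting it can lower titers two- to threefold. Record growth and final pH, and adopt full strength if it gives more. To assay it, dilute both supernatant and blank fivefold in water, checking that the diluted medium behaves like water with CAS.

Calculate (blank − sample)/blank, convert using desferrioxamine B standards in matching diluted medium, and correct for dilution. Sort by each isolate's best value, and report close values as ties.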